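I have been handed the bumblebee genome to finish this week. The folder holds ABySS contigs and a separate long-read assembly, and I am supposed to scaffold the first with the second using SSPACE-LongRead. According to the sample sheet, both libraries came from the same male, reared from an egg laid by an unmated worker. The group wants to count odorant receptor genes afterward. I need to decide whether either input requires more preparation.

An assembly of diploid DNA can spell out the two alleles of a locus as two sequences. If I use such an assembly as a guide, the scaffolder can place both in the output, however clean my contigs are. That is how a megabubbles export of pooled animals can leave most complete BUSCOs looking duplicated. With that material I would want one pseudo-haplotype from one animal, checked for leftover allelic copies.

Is there a second haplotype anywhere in my inputs? An unmated worker lays unfertilized eggs, and those develop into haploid males. Both libraries came from one such male, so neither assembly had alternative alleles to separate. I have no pseudo-haplotype to choose and no haplotigs to purge. Purging could even discard real, closely related receptor genes.

I will therefore run SSPACE-LongRead as requested, with the ABySS contigs as input and the long-read assembly as the guide. Then I will make the routine comparison of length, contiguity and BUSCO scores before and after, check read support across the joins, and pass the scaffolds on for annotation.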